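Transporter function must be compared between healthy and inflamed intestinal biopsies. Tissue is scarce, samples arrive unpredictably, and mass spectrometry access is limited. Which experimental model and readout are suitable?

I would use fresh biopsies, dissociated the same day, and measure inhibitor-sensitive dye efflux by flow cytometry. This needs only two or three biopsies and no mass spectrometry, and it captures the inflamed state, which largely fades in organoid culture.

Assuming P-gp is the target, release crypts with EDTA and dissociate briefly. Load with about 0.5 µM rhodamine 123 for 30 minutes, wash, and chase for 60 minutes at 37 °C with or without 1 µM tariquidar. Gate live EpCAM-positive, CD45-negative singlets so that infiltrating leukocytes don't distort the comparison, and report the inhibited to uninhibited fluorescence ratio per patient. Rhodamine is safer here than calcein-AM, whose signal and inhibitor ratio also depend on esterase activity, which may differ between your groups. For BCRP, use mitoxantrone with Ko143.

To cope with irregular arrivals, fix the time from collection to assay, and run calibration beads and a frozen reference cell aliquot each time. Match gut segment, record medication, and request paired uninflamed tissue. Fix one piece for staining, since loss of mature surface cells can itself lower efflux.

If same-day work is impossible, cryopreserve biopsies and grow organoid monolayers in batches, adding cytokines to model inflammation. If directional transport matters most, use small-aperture Ussing chambers with radiolabeled digoxin and a leak marker, accepting that fragile inflamed samples will often fail.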